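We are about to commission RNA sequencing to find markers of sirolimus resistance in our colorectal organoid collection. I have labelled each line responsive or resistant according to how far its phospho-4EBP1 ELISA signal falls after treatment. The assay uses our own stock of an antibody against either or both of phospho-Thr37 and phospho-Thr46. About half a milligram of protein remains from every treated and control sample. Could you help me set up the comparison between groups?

A gene list built from those labels could count responding organoids as resistant. Your ELISA still detects 4EBP1 after one of its two phosphates is removed, so accumulating single form can offset disappearing double form. How often this happens in organoids is not established, so check your groups before sequencing.

1. Digest 100–200 µg per sample, keeping both sites and the epitope on one peptide. Add identical amounts of heavy standards for each phosphoform and an unmodified 4EBP1 peptide, then desalt.
2. Pull down the phosphopeptides with the ELISA's phospho-antibody, and recover the unmodified peptide on separate antibody beads.
3. Use MALDI to measure each form against its standard. Calculate (treated endogenous/standard) ÷ (control endogenous/standard), then divide by the total-protein fold change.
4. Repeat captures to estimate noise. Reclassify lines whose double form clearly falls, and record the single form separately.

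Then model expression against the double form's log fold change, balancing sequencing batches across responses. Confirm with growth assays before describing any hits as markers of drug resistance.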